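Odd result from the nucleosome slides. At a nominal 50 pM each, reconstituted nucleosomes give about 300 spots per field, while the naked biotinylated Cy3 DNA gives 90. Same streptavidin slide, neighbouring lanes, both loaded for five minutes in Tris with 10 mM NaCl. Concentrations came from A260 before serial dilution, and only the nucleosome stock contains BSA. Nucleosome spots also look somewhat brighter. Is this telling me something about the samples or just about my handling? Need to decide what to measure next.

My best bet is handling, so I can't read anything about the samples into these counts yet. At 50 pM without carrier, DNA is easily lost to tubes and tips, while BSA protects the nucleosomes. The other likely contributor is the 10 mM NaCl, where a negatively charged slide repels naked DNA more than DNA partly neutralised by histones.

Next I'll dilute both afresh in low-binding tubes with 0.1 mg/ml BSA throughout, load each at 10 and 50 mM NaCl for five minutes, and image everything in one buffer. If BSA alone closes the gap, it was adsorption, and if salt does, it was repulsion. A BSA-only lane and a biotin-blocked lane will reveal fluorescent contaminants and nonspecific nucleosome sticking.

The extra brightness could simply be Cy3 responding to nearby protein, but I'll count bleaching steps in the movies. Single, larger steps would mean enhanced fluorescence, while multiple steps would mean aggregates or overlapping spots.

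If the gap survives, I'll run both stocks on a native gel and scan for Cy3 to check concentration, free DNA and aggregation. I can also release the DNA from a nucleosome aliquot with 2 M NaCl, then dilute it and count it alongside an untreated aliquot at matched final salt. That compares the two forms without relying on A260.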